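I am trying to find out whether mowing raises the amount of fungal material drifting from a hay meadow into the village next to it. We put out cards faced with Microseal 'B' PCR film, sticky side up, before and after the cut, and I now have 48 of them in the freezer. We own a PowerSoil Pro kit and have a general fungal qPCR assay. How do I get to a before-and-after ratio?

Your ratio depends on recovering the DNA, so bead-beat the film itself. Soaking spores off in acetone or ethanol and extracting the dried residue can erase the signal from both periods.

Loosely fold a 3 × 1 cm piece, edges alone touching, into a bead tube with 800 µL of lysis buffer. Run two sets of three 45-second cycles at 4.5 m/s, with 15-second pauses and ice after each set. Finish the kit, quantify, and compare copies per area per day. Your adhesive survives beating, so expect roughly the yield of directly pipetted spores.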